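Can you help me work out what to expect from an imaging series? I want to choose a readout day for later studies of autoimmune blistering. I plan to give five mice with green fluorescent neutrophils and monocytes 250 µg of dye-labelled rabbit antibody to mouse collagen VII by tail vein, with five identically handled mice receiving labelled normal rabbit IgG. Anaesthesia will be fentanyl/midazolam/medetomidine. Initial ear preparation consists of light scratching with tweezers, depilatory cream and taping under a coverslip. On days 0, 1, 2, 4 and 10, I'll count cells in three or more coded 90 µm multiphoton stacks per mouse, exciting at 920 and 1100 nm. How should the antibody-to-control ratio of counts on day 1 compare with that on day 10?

Antibody to collagen VII binds the dermal–epidermal junction within hours and persists there, recruiting myeloid cells through complement and Fc receptors as inflammation builds over days. Normal rabbit IgG leaves no such deposit.

Scratching, depilation and taping also recruit neutrophils, within hours, followed by monocytes. Could handling produce the whole pattern? Both groups receive it, so it cannot by itself create an excess in the antibody group. It will raise both day 1 counts, pulling that ratio towards one. However, such mild injury should largely settle within several days, and the ears have six days of rest before the final session. Remounting adds little if you image promptly.

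The ratio should therefore be higher on day 10. On day 1, expect cells in both groups and a ratio near or modestly above one. By day 10, control counts should have fallen towards baseline while bound antibody sustains recruitment, though the size of that gap depends on its potency. Of the two, day 10 is the better readout.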